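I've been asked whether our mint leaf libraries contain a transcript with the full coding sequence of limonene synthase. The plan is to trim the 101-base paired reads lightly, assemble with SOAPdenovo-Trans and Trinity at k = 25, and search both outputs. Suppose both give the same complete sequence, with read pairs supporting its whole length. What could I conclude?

Two different programs will share one read preparation, and a common setting can shortchange the candidate it fits badly. Enzymes that soften plant tissue are like that: a capable one looks nearly dead in a buffer whose acidity suits its rival.

Here SOAPdenovo-Trans would take the hit. Light trimming slightly helps Trinity, but can halve SOAPdenovo-Trans's recovery of conserved genes at this k. Ranking them would call for corrected reads, a Q15 sliding window, and runs at k = 21 or multiple k-mers.

But I'm only asking whether one transcript is present. The handicap may well cost other genes, yet their loss cannot undo a sequence recovered twice and supported by the reads. I could conclude that the transcript is there. I'll keep the light trim and run the job as planned.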